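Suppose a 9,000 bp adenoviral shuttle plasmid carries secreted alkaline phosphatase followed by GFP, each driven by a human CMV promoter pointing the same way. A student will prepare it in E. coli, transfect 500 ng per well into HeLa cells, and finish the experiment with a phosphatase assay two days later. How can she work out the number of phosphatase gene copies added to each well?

This DNA remains a plasmid from start to finish. Tandem CMV promoters are a concern when an adenovirus is grown: ChAd63 in HEK293 cells can lose the gene between them within a few passages. Here no virus is grown, and plasmids with duplicate human CMV promoters propagate stably in E. coli. The ordinary conversion from mass to copies applies, as the following steps show.

First, consider what a DNA concentration measures. It reports the mass of all the molecules in the preparation. If there are N molecules, and a fraction f carry one phosphatase gene each, the number of gene copies is N × f.

Second, decide what sets f. A viral stock descends from repeated rounds of viral replication, during which deleted genomes can accumulate. Its f has to be measured as the gene/backbone ratio in virus divided by the same ratio in parental plasmid. The student's material is the stable plasmid itself, so f can be taken as one.

Third, find the molar mass. Double-stranded DNA averages about 650 g/mol per base pair, so this plasmid has a molar mass of 9,000 × 650, or 5.85 × 10^6 g/mol.

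Fourth, convert the mass to moles. Dividing 5 × 10^-7 g by 5.85 × 10^6 g/mol gives about 8.5 × 10^-14 mol.

Fifth, multiply by Avogadro's number, 6.022 × 10^23 per mole. This gives about 5.1 × 10^10 plasmids, each with one phosphatase gene.

Combining the steps gives copies = (mass in grams × 6.022 × 10^23)/(length in base pairs × 650).

She should keep both promoters, verify the preparation as she would any plasmid, and transfect as planned, recording an input of about 5 × 10^10 gene copies per well.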